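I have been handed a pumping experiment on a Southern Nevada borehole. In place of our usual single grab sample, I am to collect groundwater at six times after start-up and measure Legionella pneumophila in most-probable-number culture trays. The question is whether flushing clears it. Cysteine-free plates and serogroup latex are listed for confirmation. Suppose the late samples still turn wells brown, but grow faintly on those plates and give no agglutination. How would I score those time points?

I must keep them presumptive and run species-specific mip qPCR on the tray fluid itself. In Legiolert enrichments of this region's groundwater, some wells holding L. pneumophila grow weakly without cysteine and also fail latex. If I entered zeros on that evidence, I could credit flushing with a clearance that never happened. The PCR relies on neither trait.

That means saving the trays. From each affected time point I will take 1 mL out of a large positive well and pellet it for 2 minutes at 13,000 × g. The pellet goes into 200 µL of molecular-grade water for 10 minutes at 95°C. Each 10 µL reaction gets 1 µL of lysate, 5 µL of SsoAdvanced Probes Supermix, 0.4 µL of each primer and 0.25 µL of 20 µM probe, with water for the rest.

Should I purify colonies first? No, that adds two days or more and gains little.

Where the first well is negative, I will try further positive wells before rejecting the tray. Any time point with mip-positive fluid goes down as not yet cleared.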